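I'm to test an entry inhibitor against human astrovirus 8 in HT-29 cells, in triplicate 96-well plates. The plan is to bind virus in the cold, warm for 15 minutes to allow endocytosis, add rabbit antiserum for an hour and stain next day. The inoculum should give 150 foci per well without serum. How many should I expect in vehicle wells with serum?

That interval describes a cellular process, whereas I'll be scoring resistance to a reagent. The two needn't keep pace, since a stopping reagent may still act on something already in progress. If my antiserum does, I could get a handful of foci, leaving the inhibitor nothing visible to reduce.

Astrovirus 1 in Caco-2 cells needs about two hours for half-escape from serum, although half its genome release is over in roughly 45 minutes. So I suspect low counts, but can't predict them. Metapneumovirus, after all, passes half-escape within ten minutes.

I need a curve for this virus, these cells and this serum. I'll sample vehicle wells at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, check that zero is nearly blank, and use the time giving half the no-serum count.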